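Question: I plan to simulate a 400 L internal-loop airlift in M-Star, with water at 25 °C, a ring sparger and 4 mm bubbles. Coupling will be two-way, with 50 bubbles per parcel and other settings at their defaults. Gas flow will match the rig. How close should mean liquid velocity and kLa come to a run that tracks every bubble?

Best answer: You are grouping the very objects that drive the flow. When one computed object represents many, it can carry all their material without delivering all their force, and the motion then comes out too weak.

Here, only bubbles move the water, and M-Star's default has been to scale a parcel's force by the square root of its count. Your 50 will push like seven, so expect about half the velocity. Yet kLa will barely change, because the slower loop retains bubbles longer and gains interfacial area. It could easily persuade you that the run is sound.

Check the third-law coupling exponent in your version, and change it from 0.5 to 1. At pilot scale this restores individual-bubble velocities, though it can be unstable in industrial vessels. Then compare time-averaged velocity, holdup and kLa separately against a run with one bubble per parcel, scaling down the reactor if necessary.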